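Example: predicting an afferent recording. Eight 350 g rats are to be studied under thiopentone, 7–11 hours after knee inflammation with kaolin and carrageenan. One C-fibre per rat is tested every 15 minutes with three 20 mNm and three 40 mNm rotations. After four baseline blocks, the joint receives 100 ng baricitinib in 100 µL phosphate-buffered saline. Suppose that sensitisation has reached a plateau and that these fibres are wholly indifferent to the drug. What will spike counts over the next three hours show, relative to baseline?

With sensitisation at a plateau and the drug inert, any systematic change must come from the procedure. Four steady baseline blocks would establish that the preparation tolerates repeated rotation, but they cannot reveal what the injection does. A false drug effect would therefore most plausibly begin with the 100 µL of fluid.

That volume is appreciable for a rat knee and could stretch the capsule, briefly exciting mechanosensitive endings. However, it is a customary volume for a rat of this size, and the joint is already swollen with an effusion. Pressure falls as the capsule relaxes and fluid redistributes or is absorbed, helped by repeated movement. To mislead, distension would have to shift responses beyond ordinary block-to-block variation for much of three hours. A disturbance confined to the injection and perhaps the first block is much more likely.

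The fluid could also dilute inflammatory mediators and reduce firing. Yet nothing is being washed out, the kaolin and carrageenan remain, and the inflamed tissue keeps producing mediators around endings that lie within the capsule and synovium. Established sensitisation is unlikely to be reversed by one brief dilution with buffered saline.

Slow deterioration of the fibre or animal could produce a late decline that the baseline hour missed. Rotations every 15 minutes allow ample recovery, however, and recordings of this length are practical when anaesthesia, temperature and circulation are maintained. An occasional lost unit is more likely than a consistent decline across eight rats.

Spike counts should therefore remain near 100% of baseline throughout the three hours at both torques, with 40 mNm still evoking more spikes than 20 mNm. Individual blocks may scatter by roughly 10–20%, and a brief disturbance may follow the injection, but no sustained rise or fall is expected.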